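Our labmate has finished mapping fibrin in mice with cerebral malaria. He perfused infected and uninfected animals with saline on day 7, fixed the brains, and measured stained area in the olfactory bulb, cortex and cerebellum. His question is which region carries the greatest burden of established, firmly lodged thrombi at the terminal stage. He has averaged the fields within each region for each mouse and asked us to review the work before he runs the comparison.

The endpoint here is firmly lodged thrombus in terminal disease, which is exactly the material that perfused sections retain. His preparation suits his question.

Flushing becomes a concern when someone wants to know when coagulation first begins. At that stage, coagula can be drifting, loosely attached or about to dissolve, and perfusion probably removes them. A time course of such sections can then give too late a date, making live imaging or unperfused tissue necessary. He is making no claim about onset, and loose material falls outside what he set out to measure. The saline actually helps him by clearing plasma fibrinogen that would otherwise obscure the deposits.

He should go ahead with the sections he has. He should apply a consistent threshold based on the identically perfused uninfected brains and compare the excess staining across regions. The mouse remains the replicate, and the analysis should allow for all three regions coming from each animal. He can report the result as regional burden of established deposits on day 7. No additional cohort is needed.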